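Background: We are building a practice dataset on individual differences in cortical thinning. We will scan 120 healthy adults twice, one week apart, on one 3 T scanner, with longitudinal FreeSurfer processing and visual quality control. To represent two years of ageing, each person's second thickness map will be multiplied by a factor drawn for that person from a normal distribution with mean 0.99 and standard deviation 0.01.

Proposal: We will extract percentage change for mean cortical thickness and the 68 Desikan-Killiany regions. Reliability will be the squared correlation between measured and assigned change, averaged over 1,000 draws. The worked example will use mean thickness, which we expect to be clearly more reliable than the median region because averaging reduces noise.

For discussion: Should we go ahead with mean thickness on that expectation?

Each person's second map is multiplied by a single factor, so every region receives the same assigned percentage change, and so does the mean. The signal has a standard deviation of one percentage point wherever we look. Our 69 measures will therefore differ in reliability according to how much they vary between two scans taken a week apart. As an illustration, an error in percentage change with a standard deviation of one point gives a squared correlation of about 0.5, while two points gives about 0.2.

Averaging could disappoint us if it removed signal along with noise. That can happen in real ageing, where people thin in different places and their regional departures partly cancel in the mean. Our uniform multiplier rules this out, because the whole assigned change survives averaging. Nor can longitudinal FreeSurfer shrink that change by drawing both visits towards a common template, since we apply the factor to finished maps.

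The more serious concern is error shared across the cortex. Motion, hydration or head position can shift many thickness estimates together, and averaging will not remove that shift. We should therefore expect much less improvement than 68 independent measurements would give. However, the regions carry this shared error too, with their own local errors on top. For the mean to lose its advantage, local error would have to be negligible in a typical region, or a few large regions would have to be extremely noisy. The first is unlikely given how surface placement varies between scans, and our visual checks should catch the second.

Chance is also unlikely to reverse the ordering. The 1,000 draws smooth out luck in the assigned factors, and although they reuse the same scan errors, 120 people should be enough to reveal a substantial gap.

We can be quite confident that mean thickness will clearly beat the median region in this dataset, even if its absolute reliability is only moderate. We should go ahead with it as planned.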